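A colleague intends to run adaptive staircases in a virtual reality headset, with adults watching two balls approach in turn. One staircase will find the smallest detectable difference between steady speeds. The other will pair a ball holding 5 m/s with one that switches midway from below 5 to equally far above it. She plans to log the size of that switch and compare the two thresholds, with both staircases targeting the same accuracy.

The design is sound, but the logged value needs halving. A switch centred on 5 m/s is double the gap between the balls, so equally sensitive viewers would appear roughly 1.4 to 2 times worse at noticing it. Agreement after halving signifies equal sensitivity only if viewers compare the balls' opening or closing speeds, which they likely do with approaching objects. She should compare tasks on closing speed minus 5 m/s, give the entire switch as a secondary result, and claim a deficit only if the halved threshold reliably exceeds the steady one.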